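How much does a "specific" marker really select? NG2 staining is supposed to reveal the precursors of cells that insulate nerve fibers. Yet dividing microglia, which are immune cells, can stain too, so after irradiation their proliferation is added to the precursors' score.

Similarly, a PCR pattern taken to mean Listeria serotype 1/2b also appears in some other serotypes whose marker genes have changed. Only an independent test, such as serology, separates them. Either way, the selected group exceeds the named one.

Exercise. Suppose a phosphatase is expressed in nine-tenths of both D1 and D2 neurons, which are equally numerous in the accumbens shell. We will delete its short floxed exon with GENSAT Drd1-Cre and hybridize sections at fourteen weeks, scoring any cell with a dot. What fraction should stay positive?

Solution. Halving the fraction assumes that the selector touches one group only, whereas markers often take in unexamined others. D2 neurons stand where the microglia did, so 45% may be far too high. Analogy cannot supply the size. For the one gene characterized, this driver removes the mRNA from most shell D2 neurons too, leaving roughly a quarter of neurons positive, much of that background.

Allow for either outcome, and distinguish them by co-labeling Drd1 and Drd2 in conditional, Cre-negative and germline-null sections. Treat the null as zero for each population, since about a fifth of its cells can show a dot. Consider D2 neurons spared only if they match their Cre-negative counterparts.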